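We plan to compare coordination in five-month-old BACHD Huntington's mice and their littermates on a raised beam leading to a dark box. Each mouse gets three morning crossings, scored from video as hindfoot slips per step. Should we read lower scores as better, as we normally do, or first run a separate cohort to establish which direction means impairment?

Mice heading for shelter may hurry, so I would ask whether anything besides skill earns a good score. A second ingredient can flatter whichever group has more of it, much as listeners call a falling tone "rising" partly because it is high overall.

For haste to flatter your mutants, though, the score must reward finishing early. Crossing time does, and BACHD mice can beat controls while slipping more. Laboratories disagree on this, so anyone timing them should check the direction against errors.

Your score already counts errors and contains no time. A mouse that dashes across, stumbling as it goes, gets a poor mark. Skip the extra cohort, and read fewer slips per step as better performance.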